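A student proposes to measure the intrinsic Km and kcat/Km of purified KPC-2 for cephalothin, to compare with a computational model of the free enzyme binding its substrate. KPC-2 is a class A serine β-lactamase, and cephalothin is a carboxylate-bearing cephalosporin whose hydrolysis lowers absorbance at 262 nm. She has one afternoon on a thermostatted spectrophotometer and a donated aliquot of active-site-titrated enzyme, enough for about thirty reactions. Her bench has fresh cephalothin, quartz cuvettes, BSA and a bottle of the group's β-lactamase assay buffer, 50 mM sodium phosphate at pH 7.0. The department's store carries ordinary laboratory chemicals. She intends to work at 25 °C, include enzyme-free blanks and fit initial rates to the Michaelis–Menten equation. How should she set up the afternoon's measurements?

Start with what separates her cuvette from the model. The calculation has an empty active site, whereas her enzyme will sit in 50 mM phosphate, hundreds of times the likely substrate concentration. Class A β-lactamases are known to hold the substrate's carboxylate in a pocket that also accepts small anions. Phosphate could therefore compete with cephalothin, raising apparent Km and lowering kcat/Km while still giving an excellent Michaelis–Menten fit. I cannot tell you its affinity for KPC-2, but even an inhibition constant of 50 mM would make both values wrong twofold.

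Other differences are less threatening. Blanks cover spontaneous hydrolysis, the thermostat fixes temperature, and titration establishes the active enzyme concentration. BSA in the enzyme diluent limits adsorption and contributes little absorbance or binding once diluted into the cuvette. Cephalothin's own absorbance is manageable by staying within the instrument's linear range.

Simply switching to HEPES or MES would not settle the matter, because their sulfonates can occupy the same pocket. Diluting phosphate alone changes ionic strength as well. It is better to measure the buffer's effect and extrapolate it away.

She should prepare 5, 20 and 50 mM phosphate, each at pH 7.0, using sodium chloride to match the ionic strength of the strongest. Two pilot reactions will set the enzyme amount and approximate Km. She can then run eight substrate concentrations spanning Km in each buffer, interleaving the buffers and keeping her blanks, which uses twenty-four reactions. Even 5 mM will hold the pH during initial rates. The last four reactions should repeat low-substrate points in 5 mM phosphate without added salt, since chloride may not be entirely inert either.

Fit the series together. Competition predicts unchanged kcat and a Km rising linearly with phosphate, while a flat line lets her pool the data. She should compare the zero-phosphate Km and kcat/Km with the model, stating any salt dependence and remembering that Km includes catalytic steps. I am confident this is the best use of her aliquot, although the correction may prove small.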